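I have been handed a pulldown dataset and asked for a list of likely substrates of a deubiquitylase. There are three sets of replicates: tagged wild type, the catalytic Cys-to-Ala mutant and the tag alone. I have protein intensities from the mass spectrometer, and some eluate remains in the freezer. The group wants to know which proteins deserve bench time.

These intensities come from whatever stayed on each bait through lysis and washing. The mutant is supposed to hold substrates it cannot cleave, but it may also hold free ubiquitin, which could shut them out. A real substrate might then appear only with wild type, and demanding enrichment in the mutant would delete it.

So I need two discovery comparisons: wild type against tag, and mutant against tag. I will keep anything passing either, starting at twofold enrichment and a 5% false discovery rate. Only then will I calculate log2(mutant/wild type), normalised to bait, as a label. Proteins consistently present with wild type and missing with the mutant stay, even without a calculable ratio.

Plugging is an inference from thin evidence, so I should check this enzyme by blotting the spare eluate for ubiquitin. Strong mutant-specific bands at 8–17 kDa would move wild-type-only binders to the top, while a high smear would fit trapping. Either way, my candidates will need reciprocal immunoprecipitation and a separate deubiquitylation assay.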